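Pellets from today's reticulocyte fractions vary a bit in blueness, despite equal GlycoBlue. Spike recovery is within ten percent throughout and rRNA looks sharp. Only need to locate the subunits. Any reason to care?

No. With spike recovery within ten percent and sharp rRNA, your precipitation worked. Blueness varies with how compactly a pellet forms and how much salt or sucrose comes along, so it is a poor guide to RNA content.

Resuspend the pellets in equal volumes and run the same volume of each in gradient order, since loading equal RNA masses would flatten the peaks. The 40S fractions show mainly 18S rRNA, the 60S fractions mainly 28S, and the two appear together again at 80S.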